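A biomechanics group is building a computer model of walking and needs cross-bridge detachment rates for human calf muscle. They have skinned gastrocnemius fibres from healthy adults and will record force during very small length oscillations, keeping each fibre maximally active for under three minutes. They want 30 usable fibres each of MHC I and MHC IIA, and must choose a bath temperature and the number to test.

Detachment rates depend on temperature, so a walking model needs measurements near 37°C. Cooling would be justified if too few fibres survived there.

A fibre is excluded when it fits poorly or loses over 10% of its tension. Reasoning from ATP demand suggests that most warm fast fibres will fail. However, force passes through the clipped ends, and imposed movements add strain, so damage probably depends strongly on mechanics that the experimenter controls.

The procedure follows from this. Fix both ends with glutaraldehyde, clip the fixed regions, and limit oscillations to 0.05% of length. Activate once at 15°C, relax, reset sarcomere length and then warm. Supply 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol. With these together, expect an exclusion fraction e near 0.05 for either type.

Testing N fibres leaves N(1 − e), so N = 30/0.95, or 32 per type. Allowing 12% loss gives 35. If typing afterwards, also divide by the scarcer type's share.

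This expectation comes from thigh muscle in one laboratory, so confirm it by tallying early calf fibre exclusions by type.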